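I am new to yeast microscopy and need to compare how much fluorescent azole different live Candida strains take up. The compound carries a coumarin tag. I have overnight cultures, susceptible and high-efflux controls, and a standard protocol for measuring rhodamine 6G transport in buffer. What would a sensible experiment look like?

Build it around growing cells. Rhodamine loads well in buffer, but a coumarin azole can leave both C. albicans controls blank there, and glucose does not rescue it. Rich medium lets the susceptible strain light up while the high-efflux strain stays dim.

1. Shake cultures, diluted 1:50 in YPAD, at 30 °C for two hours.
2. Dose the culture itself, initially with 1 µM for two hours, and settle on the least probe that gives clear labeling.
3. Wash and mount in PBS. Reject any run with an unstained susceptible control.
4. Follow uptake over time, ideally beside a less potent enantiomer. Choose an endpoint before the curves split, because prolonged drug action can let extra probe in.
5. Take cell mean minus background mean per image, and average over independent repeats.

Compare only within a species, and test efflux and minimum inhibitory concentrations separately, since brightness alone establishes neither. A need for growth and late membrane leakage are likely explanations that remain unproven. With another species or tag, begin by testing both controls in YPAD, PBS and PBS with 2% glucose.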